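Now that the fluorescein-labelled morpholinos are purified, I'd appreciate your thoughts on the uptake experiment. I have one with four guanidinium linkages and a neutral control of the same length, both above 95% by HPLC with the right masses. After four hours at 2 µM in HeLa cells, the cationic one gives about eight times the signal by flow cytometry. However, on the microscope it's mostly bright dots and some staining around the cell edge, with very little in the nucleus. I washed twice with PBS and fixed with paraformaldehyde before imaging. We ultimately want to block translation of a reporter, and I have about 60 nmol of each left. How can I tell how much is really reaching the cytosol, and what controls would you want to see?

Most of your signal is probably endosomal or surface-bound, so the eightfold increase doesn't yet show cytosolic delivery. Free morpholinos normally reach the nucleus, making nuclear fluorescence a useful proxy.

1. Repeat with live cells, since fixation can redistribute cationic oligomers. Wash three times with heparin (about 0.5 mg/mL), and trypsinise before flow. Include a viability dye and untreated cells.
2. Run a 4 °C incubation to estimate surface binding, or quench external fluorescein with trypan blue.
3. Image by confocal at 4 and 24 hours with Hoechst and a red dextran or LysoTracker. Measure nuclear intensity above untreated background. Fluorescein dims in acid, so you'll underestimate the trapped material.
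4. Make reporter knockdown the deciding test, at 0.5, 2 and 5 µM for 24 to 48 hours, normalised to a second luciferase. Include the neutral oligomer and a mismatched cationic control, or a reporter lacking the target site.
5. Deliver both oligomers by electroporation or Endo-Porter as a positive control. Knockdown only with assistance points to delivery as the limit, while none either way points to the target site or binding.

In 100 µL wells, that dose series in triplicate uses only about 2.3 nmol of each. If trapping is confirmed, try Endo-Porter for your immediate experiments before making a version with more guanidinium linkages.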